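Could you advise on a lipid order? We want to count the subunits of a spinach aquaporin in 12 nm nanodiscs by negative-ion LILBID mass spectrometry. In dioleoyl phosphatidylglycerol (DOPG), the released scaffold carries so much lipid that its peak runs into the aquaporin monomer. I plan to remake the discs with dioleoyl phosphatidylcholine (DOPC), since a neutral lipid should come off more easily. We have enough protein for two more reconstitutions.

These broad peaks arise when the laser breaks a disc and each scaffold leaves with a variable number of lipids. The scaffold mainly touches their tails, which may be why charged or hydrogen-bonding headgroups add no retention, although that explanation is untested. Expect DOPC to leave about as much lipid as DOPG.

Order dimyristoyl PG (DMPG) instead. Short saturated chains roughly halve PG retention, whereas PC stays high even with those chains. A smaller scaffold should shed a few more lipids, provided your aquaporin fits.

The evidence comes from empty discs on one instrument, so check before spending protein. Assemble empty DOPG and DMPG discs and confirm homogeneity by size exclusion. In 50 mM ammonium acetate near pH 7, raise the laser energy until scaffold monomers show resolved adducts, then hold it fixed. On a mass scale, subtract the bare scaffold's full width at half maximum from each sample's width and divide by the lipid mass.

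If DMPG gives the smaller number, reconstitute in it. Confirm water transport in that lipid too, because lipids can alter function and subunit assembly.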